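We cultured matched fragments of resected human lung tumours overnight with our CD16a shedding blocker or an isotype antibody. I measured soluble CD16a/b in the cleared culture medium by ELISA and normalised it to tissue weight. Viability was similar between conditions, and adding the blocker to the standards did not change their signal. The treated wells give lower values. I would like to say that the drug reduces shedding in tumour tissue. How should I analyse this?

Use an ordinary paired analysis. Tumour measurements become troublesome when shedding is inferred from staining on infiltrating cells, because receptor production and uptake also determine what remains on their surface. You measured released receptor in the medium, so that difficulty with staining does not arise.

Average replicate fragments, calculate the blocker-to-isotype ratio for each patient, and report the geometric mean with its confidence interval. With viability and assay interference already checked, a ratio clearly below one supports reduced shedding. Describe the result as CD16a/b, since your ELISA detects both.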